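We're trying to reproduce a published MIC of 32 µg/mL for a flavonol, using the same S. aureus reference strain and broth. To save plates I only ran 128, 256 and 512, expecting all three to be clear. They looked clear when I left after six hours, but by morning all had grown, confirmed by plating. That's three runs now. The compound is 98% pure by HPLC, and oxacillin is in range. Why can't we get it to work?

Most likely your concentrations are too high. Some flavonols inhibit S. aureus only within a narrow window, with growth returning at two to four times the MIC, possibly through precipitation or aggregation. This varies between compounds, strains and labs, so check yours. Clear wells at six hours could mean temporary inhibition or growth that isn't yet visible.

Run 2 to 512 µg/mL in twofold steps, diluting in DMSO first and keeping it at 1% final. Include a solvent control and uninoculated blanks, checking the blanks for crystals next morning. Read every well, and use viable counts for doubtful ones, since inhibited cells still grow when plated. If a window appears, repeat with hourly OD600 readings for 24 hours, and report the MIC alongside the higher concentrations that permit growth.

If everything grows, measure the spun blanks by HPLC at zero and 18 hours. Loss without a pellet suggests oxidation, so use fresh stock and exclude light. If it stays dissolved and intact, ask the authors about their solvent, inoculum and reading time.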